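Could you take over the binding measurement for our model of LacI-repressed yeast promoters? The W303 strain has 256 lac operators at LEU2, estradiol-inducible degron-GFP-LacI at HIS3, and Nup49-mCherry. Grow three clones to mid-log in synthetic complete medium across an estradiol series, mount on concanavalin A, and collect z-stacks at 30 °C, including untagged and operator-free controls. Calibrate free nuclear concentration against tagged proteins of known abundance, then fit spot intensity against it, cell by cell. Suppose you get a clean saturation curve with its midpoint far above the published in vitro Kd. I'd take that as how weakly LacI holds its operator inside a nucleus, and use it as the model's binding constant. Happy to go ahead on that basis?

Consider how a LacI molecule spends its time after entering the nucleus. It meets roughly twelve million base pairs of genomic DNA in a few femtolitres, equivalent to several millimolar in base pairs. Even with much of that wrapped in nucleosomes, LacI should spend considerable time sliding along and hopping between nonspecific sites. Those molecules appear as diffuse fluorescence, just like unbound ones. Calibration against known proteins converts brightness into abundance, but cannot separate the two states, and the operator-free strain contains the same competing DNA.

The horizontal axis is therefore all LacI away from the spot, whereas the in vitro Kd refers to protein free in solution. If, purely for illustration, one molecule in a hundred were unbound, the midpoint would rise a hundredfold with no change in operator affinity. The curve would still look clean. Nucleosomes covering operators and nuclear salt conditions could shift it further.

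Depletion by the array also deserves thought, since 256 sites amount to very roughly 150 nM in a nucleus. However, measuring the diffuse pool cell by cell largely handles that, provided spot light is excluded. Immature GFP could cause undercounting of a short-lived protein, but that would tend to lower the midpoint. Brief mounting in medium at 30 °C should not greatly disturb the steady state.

A steady state is not necessarily a binding equilibrium, though. How does a molecule's stay on the operator end? It can dissociate, but this fusion carries a degron, so it may also be destroyed while bound. Both events empty the site, making the apparent Kd equal to (koff + kdeg)/kon. LacI lets go of its operator slowly, so rapid degradation could rival or exceed dissociation and raise the midpoint substantially, while leaving the curve perfectly smooth.

Nonspecific binding and nucleosomes belong to the nucleus, and an effective constant can absorb them if the model uses the same concentration scale. Turnover through the degron belongs to our construct. Carrying it into the model would risk underpredicting repression by stable LacI, and a half-life alone cannot supply a correction because bound protein may be degraded at a different rate.

I would not adopt this midpoint. I would repeat the titration with degron-free GFP-LacI, expressed weakly enough to sample below saturation, beside the original fusion. Brighter spots at matched nuclear background would expose the degron's effect. The model should take its effective constant from the stable protein, or only an upper bound if every cell is saturated.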